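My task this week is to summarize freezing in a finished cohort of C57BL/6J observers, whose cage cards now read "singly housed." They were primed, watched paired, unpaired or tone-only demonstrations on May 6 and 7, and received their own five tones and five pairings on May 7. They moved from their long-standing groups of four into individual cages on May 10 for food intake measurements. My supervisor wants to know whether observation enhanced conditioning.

The obvious first move is to compare acquisition between the paired observers and the two control groups, and I see no reason to do otherwise. Living alone can blunt acquisition in this strain when it starts before observation and continues between sessions. These mice were separated three days after their last trial, so the move cannot have affected the recordings. I will keep every animal in the analysis and add no housing term.

Working blind to condition, I will divide immobile time by scored time and multiply by 100, using the full 30 seconds for tones alone and the 28 preshock seconds for pairings. Each mouse gets one mean for trials 1–6, reflecting socially acquired fear, and another for trials 7–10, reflecting its own conditioning.

After checking for a ceiling, I will compare the latter means, accounting for the original cages. Tone-only controls give me the size of the enhancement, and unpaired controls tell me whether witnessing distress could explain it. My summary will describe the mice as group-housed during the experiment.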